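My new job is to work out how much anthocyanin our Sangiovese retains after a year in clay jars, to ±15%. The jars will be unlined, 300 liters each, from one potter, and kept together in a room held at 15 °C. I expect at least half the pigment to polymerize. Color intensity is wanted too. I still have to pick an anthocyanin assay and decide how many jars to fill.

Everyone will ask about warm and cool spots, but the controlled room takes care of those. I'm more interested in having to measure a dwindling component against a growing background. If I get it by subtracting that background, every little wobble in the two big numbers lands on one small answer.

Sulfite bleaching, the handy choice, would do exactly this, taking scaled resistant color away from color in acid. In matched new barrels at a year, it can give a coefficient of variation (CV) of 30–50%, around ten times that of color intensity, and the subtraction is probably to blame. Getting ±15% then takes dozens of barrels. Clay may behave differently, but I suspect that a handful of jars would give me a fine color mean and a useless anthocyanin mean.

Before ordering any, I'll ask a cellar that uses these jars for separate samples of a similar year-old red. Each will go through bleaching, HPLC and the pH-differential assay. The latter two can manage 3–10% in other wines, though no one can say why, so I need to see it for myself. I'll take the method with the lowest between-jar CV and solve n = (t × CV/15)². That means about five jars at 10%, against 26 at 37%.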